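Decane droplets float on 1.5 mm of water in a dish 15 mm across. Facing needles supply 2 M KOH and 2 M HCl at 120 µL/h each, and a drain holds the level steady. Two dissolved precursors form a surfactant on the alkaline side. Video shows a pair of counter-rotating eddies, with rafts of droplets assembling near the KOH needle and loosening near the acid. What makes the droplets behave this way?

Consider what pushes a layer of depth h, width L and viscosity μ. Volume conservation turns a feed rate Q into a speed Q/(hL), here about 1.5 µm/s.

A density difference creates a pressure gradient of order Δρgh/L, resisted by viscous drag μU/h². With a no-slip floor, free surface and return flow, U ≈ Δρgh³/(48μL). Taking Δρ as 60 kg/m³ gives nearly 3 mm/s before dilution.

A surface stress Δγ/L, balanced against shear, gives U ≈ Δγh/(4μL).

Only this last term needs a tension difference, so the eddies could exist without surfactant. Direction cannot settle the matter, since both feeds sink and the drain complicates the simple overturning cell.

To separate the terms, remove the product while retaining the feeds. Omit one precursor, then the other, holding h and Q constant. Measure eddy speeds by two-minute velocimetry averages, and count rafts independently. Surviving eddies do not need the product, whereas rafts lost in both controls point to it. A slowdown suggests that it contributes to flow too. Buoyancy remains a hypothesis until density-matching the feeds and bath weakens the eddies.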